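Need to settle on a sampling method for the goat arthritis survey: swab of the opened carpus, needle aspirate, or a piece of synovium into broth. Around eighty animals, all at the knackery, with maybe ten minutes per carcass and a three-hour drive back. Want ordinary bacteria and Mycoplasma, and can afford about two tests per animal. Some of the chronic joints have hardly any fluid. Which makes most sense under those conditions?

I'd take synovium, because you can get it from a dry joint, and in chronic cases organisms often persist in the membrane when the fluid is negative. I wouldn't put it straight into ordinary enrichment broth, though, as one knackery contaminant can outgrow everything. Spend your two tests on direct aerobic culture and a Mycoplasma genus PCR.

1. Choose the freshest carcasses, ideally dead less than a day, and record the interval and any antibiotic treatment you can find out about.
2. Skin back the front of the carpus, wipe with 70% alcohol and let it dry. Flex the joint and open it with a fresh sterile blade, avoiding the bursa and tendon sheaths where you can.
3. With sterile forceps, take two pea-sized pieces of the most inflamed membrane, including any fibrin. Put one in about 1 ml of sterile saline for culture and the other in a dry sterile tube for PCR.
4. Carry both on cold packs. Three hours at about 4°C is fine.
5. Grind the culture piece that day and plate on blood and MacConkey agar. Incubate at 37°C, with the blood plate in 5% CO2, and read daily for up to five days. Freeze the PCR piece, preferably at minus 80°C, for batch testing, and keep the extracts to identify positives to species.

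With labelled tubes and one autoclaved instrument pack per goat, this fits into ten minutes.

If you need Mycoplasma isolates, put the second piece into Mycoplasma transport medium and culture it instead. An aspirate is cleaner for a distended joint, but switching methods between animals would bias the survey. A flocked swab rubbed hard over the membrane is the fallback if the lab can't process tissue.

Drop a third piece into formalin, since it costs almost nothing to store. Caprine arthritis encephalitis is a major cause of chronic big knees, and histology could later help explain your negatives.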